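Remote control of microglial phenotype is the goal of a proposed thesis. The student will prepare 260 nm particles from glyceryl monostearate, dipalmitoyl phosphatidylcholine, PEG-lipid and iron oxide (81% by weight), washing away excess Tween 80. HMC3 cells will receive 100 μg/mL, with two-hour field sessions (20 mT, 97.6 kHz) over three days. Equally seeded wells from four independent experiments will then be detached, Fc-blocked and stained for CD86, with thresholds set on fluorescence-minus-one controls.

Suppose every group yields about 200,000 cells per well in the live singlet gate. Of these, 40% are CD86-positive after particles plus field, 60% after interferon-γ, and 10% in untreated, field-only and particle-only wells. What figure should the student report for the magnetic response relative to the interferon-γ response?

She should report that the magnetic response is about 60% of the interferon-γ response, measured as the increase in CD86-positive cells. Particles plus field add 30 percentage points to the 10% baseline, while interferon-γ adds 50, giving (40 − 10)/(60 − 10) = 0.60. Dividing 40 by 60 to obtain 67% would wrongly credit both treatments with the baseline.

Cell death could inflate the positive fraction if repeated heating selectively removed CD86-negative cells. However, raising 10% to 40% that way would require losing about three quarters of the cells, and these equally seeded wells all yield about 200,000 live singlets. The number of live CD86-positive cells has actually risen from about 20,000 to 80,000 per well, compared with 120,000 after interferon-γ, so killing does not explain the result. The field-only and particle-only wells remain at baseline, showing that the response requires both together.

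She can calculate the ratio within each of the four experiments and present the mean, about 60%, with its confidence interval.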